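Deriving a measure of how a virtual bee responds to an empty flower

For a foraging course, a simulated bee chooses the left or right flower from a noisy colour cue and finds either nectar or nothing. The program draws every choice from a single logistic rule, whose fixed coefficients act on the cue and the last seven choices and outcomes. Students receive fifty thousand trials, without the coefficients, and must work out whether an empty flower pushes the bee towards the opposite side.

A pooled regression blends all the rules that generated the choices. When animals alternate between following cues and sticking to one side, that blend can disguise switching as repetition, so latent states must be separated first. This bee has one fixed rule, so pooling is correct. Code each past choice as +1 for right or −1 for left, placing it in win_k if rewarded and err_k otherwise, with the other term zero. Its rule then gives logit P(right) = bias + c·cue + Σ(a_k·win_k + b_k·err_k). Fit all trials. Negative b_k indicates switching.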